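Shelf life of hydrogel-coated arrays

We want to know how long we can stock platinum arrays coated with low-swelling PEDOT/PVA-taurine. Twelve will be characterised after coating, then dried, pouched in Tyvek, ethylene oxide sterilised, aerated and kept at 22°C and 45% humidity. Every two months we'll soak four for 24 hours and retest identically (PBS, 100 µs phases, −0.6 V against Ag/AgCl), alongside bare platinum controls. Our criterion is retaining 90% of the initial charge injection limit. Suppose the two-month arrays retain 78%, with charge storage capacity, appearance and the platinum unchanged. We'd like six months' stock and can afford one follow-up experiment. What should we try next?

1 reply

Your 78% compares a freshly coated array with one that has been dried, sterilised, stored and rehydrated, so the question is which step cost you the 22%. If it were steady ageing, you would cross your limit in about a month and reach roughly half the starting value by six. If it happened during processing, the arrays might be perfectly stable on the shelf.

Measurement drift is unlikely, since the bare platinum held steady. Substantial delamination or loss of electroactive PEDOT also fits poorly with unchanged appearance and storage capacity. However, voltammetry gives ions seconds to move, while your pulse gives them 100 µs, at least ten thousand times less. A coating that has become denser and more resistive can keep all its capacity yet reach −0.6 V at a lower current.

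Could the soak simply be too short? Water should diffuse through tens of microns of gel in minutes, so 24 hours is ample for wetting. Recovery of the network is another matter. Drying PVA, especially when followed by a warm, humid ethylene oxide cycle, can encourage chain packing and crystallites that loosen slowly or never at room temperature. A low-swelling formulation has little spare water space to lose. Further tightening at 22°C and 45% humidity is possible, but those conditions are much milder, and your design has no measurement separating the two. Buying barrier pouches or trying refrigeration would spend your only experiment on the less likely cause.

I would coat four fresh arrays, characterise them, dry, sterilise and aerate them identically, then immediately do the same 24-hour soak and retest. Leave the remaining eight on schedule, since they will supply the storage trend. A result near 78%, with flat later points, means six months' stock is reasonable provided the sterilised performance meets your stimulation needs, although the original 90% criterion would still be missed. A result near 100% implicates storage. I think processing is the likelier culprit, and this zero-storage test should show it.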